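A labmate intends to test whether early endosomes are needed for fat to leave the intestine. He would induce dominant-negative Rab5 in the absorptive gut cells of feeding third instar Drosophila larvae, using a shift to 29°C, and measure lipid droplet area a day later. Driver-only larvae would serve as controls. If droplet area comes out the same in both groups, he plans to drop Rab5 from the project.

Most people would start with a full day of induction, expecting a longer block to give a bigger signal. A related manipulation shows the risk. When second instar larvae express dominant-negative dynamin in their absorptive cells, most of the posterior midgut is full of droplets at 6 hours and nearly clear at 24. Whether Rab5 inhibition in third instars follows that course is an open question. If it does, he would discard Rab5 despite a real effect.

He should first stain guts with Nile red at 0, 6 and 24 hours, shifting the controls in exactly the same way. Dyed food will show whether the animals are still eating, which matters as third instars approach wandering.

Loading that appears and fades only with mutant Rab5 calls for a harvest near 6 hours. Loading that persists above controls allows his original schedule. Parallel changes in controls call for a look at temperature, food and stage. If neither time shows loading, he should examine 3 and 12 hours and confirm expression. Rab5 stays in the project until that comparison is done.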